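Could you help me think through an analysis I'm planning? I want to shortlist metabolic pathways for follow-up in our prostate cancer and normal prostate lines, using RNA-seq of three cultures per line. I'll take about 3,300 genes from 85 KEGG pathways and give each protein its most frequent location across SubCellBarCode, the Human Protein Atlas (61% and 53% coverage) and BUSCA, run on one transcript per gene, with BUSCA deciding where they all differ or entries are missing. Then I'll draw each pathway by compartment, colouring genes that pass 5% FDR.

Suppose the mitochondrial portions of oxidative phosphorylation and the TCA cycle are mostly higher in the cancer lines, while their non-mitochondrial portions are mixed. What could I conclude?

The expression calls are made gene by gene, so compartment labels only determine where each result is drawn. With incomplete database coverage, some labels will rest on BUSCA alone, which raises the question of whether wrong assignments could produce your pattern. To do so, they would have to move many upregulated genes into the mitochondrial group, or unchanged ones out of it. The labels are assigned without reference to your fold changes, so scattered errors would tend to blur the contrast.

These two pathways also have very well established locations. The respiratory complexes, ATP synthase and core TCA enzymes are mitochondrial, and a few misplaced subunits would not change a trend across roughly a hundred genes. The non-mitochondrial portions consist largely of V-ATPase subunits and cytosolic enzymes such as ACLY, ACO1, IDH1 and MDH1. These do different jobs, so a mixed response is unsurprising.

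You could conclude that transcripts for mitochondrial respiration and the TCA cycle are broadly higher in these cancer lines than in your normal lines, and that the rise is not shared consistently by the other genes KEGG lists in those pathways. That is a good reason to shortlist both pathways, concentrating on their mitochondrial portions. Oxygen consumption measurements and labelled glucose or glutamine tracing would be the natural follow-up, to learn whether the higher expression translates into higher activity.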